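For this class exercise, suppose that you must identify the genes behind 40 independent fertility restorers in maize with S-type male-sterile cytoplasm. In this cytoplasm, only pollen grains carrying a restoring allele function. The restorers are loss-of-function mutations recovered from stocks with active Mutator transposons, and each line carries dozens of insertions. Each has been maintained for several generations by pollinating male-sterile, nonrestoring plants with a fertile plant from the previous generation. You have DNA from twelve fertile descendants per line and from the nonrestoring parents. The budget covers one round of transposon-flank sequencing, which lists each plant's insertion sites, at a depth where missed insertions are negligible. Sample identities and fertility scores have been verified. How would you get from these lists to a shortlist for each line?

My first thought is to subtract the nonrestoring parents' insertions and keep whatever all twelve descendants share. Every functional pollen grain carries a restorer, whereas an unlinked passenger from a heterozygous father reaches all twelve only once in 4,096 tries. That should leave the causal insertion and its linked neighbours.

Could the true insertion fail that test? Missed calls, swapped samples and wrong scores are excluded. Excision could remove it, but I know germinal Mutator excision to be rare. Homozygous lethality is irrelevant because these crosses keep restorers heterozygous.

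But I have assumed one restorer per line. The cross demands some restorer in each grain, without demanding the same one. If loss of any of many genes restores fertility, and Mutator is still active, a line could have started with two or acquired another. A father with two unlinked restorers makes three equally common functional pollen classes, carrying the first, the second or both. Each causal insertion then appears in about eight of twelve descendants, all correctly scored fertile. The chance that a given one appears in all twelve is below one percent, so my strict filter would usually discard both. I cannot tell how common such lines are, but this risk survives the quality checks.

Would simply lowering the threshold work? Passengers reach eight or more of twelve about a fifth of the time, so that alone is weak. Two real restorers must also cover every plant between them. Random passenger pairs do that about three percent of the time, which helps but still leaves false pairs. Independent insertions in the same gene across the 40 lines would be much stronger evidence. An empty list could also mean an untagged mutation, so I should not force a pair onto it.

I will therefore subtract parental sites, shortlist insertions present in all twelve, and also retain common pairs that jointly cover all twelve. I will rank both kinds by independent hits at different sites in the same gene. I am fairly confident this will capture most tagged restorers.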